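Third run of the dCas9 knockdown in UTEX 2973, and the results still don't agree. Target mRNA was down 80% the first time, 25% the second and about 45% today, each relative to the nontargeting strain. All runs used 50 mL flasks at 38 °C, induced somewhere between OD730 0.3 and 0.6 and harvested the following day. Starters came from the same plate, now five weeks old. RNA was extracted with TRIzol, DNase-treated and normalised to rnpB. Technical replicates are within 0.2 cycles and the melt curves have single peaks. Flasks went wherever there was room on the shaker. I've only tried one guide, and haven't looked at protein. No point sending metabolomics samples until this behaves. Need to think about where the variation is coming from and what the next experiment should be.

My best bet is that the cultures were in different physiological states. UTEX 2973 grows so fast that a twofold spread in induction OD, a loose harvest time and uneven light could leave flasks at very different stages of light or carbon limitation. That would shift both dCas9 expression and the target's baseline. The tight technical replicates argue against the qPCR itself.

The ageing plate is the second suspect, since cells that have lost dCas9 function could be gaining ground, although the partial recovery today doesn't fit a simple decline. Third, rnpB may not track mRNA across growth states. I can check that now by comparing raw Cq values in the nontargeting samples and rerunning the existing cDNA with a second reference, such as secA.

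Next, I'll streak from the freezer and grow three colonies each of the knockdown and nontargeting strains, induced and uninduced. I'll use exponential starters, pair flasks in positions with measured, matching light, and induce at OD730 0.3 with fresh inducer. I'll sample at exactly 8 and 24 hours, record OD and freeze spare pellets for protein.

If the clones disagree, I'll sequence the construct and blot for dCas9. If knockdown fades by 24 hours, I'll harvest earlier or keep cultures dilute. If it's consistent but weak, I'll try two more guides near the start of the gene, targeting the nontemplate strand. Metabolomics can go once two independent runs agree and the target protein is down.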